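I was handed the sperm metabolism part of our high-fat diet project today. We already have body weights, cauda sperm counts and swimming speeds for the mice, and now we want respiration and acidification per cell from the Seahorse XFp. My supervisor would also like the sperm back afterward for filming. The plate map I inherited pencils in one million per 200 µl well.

My first thought was to stick them down, but that would hinder both swimming and recovery. If I leave them free, only 1% will occupy the 2 µl measuring chamber. That makes the penciled load just 10,000 measured cells. I will raise it to about 8 × 10⁶ per uncoated well, giving 80,000.

Will they suffocate at 40 million per ml? Oxygen should dip during each three-minute reading and return over two minutes of mixing and one of waiting, leaving basal rates steady for roughly 50 minutes. This load is not established across strains, so I will inspect raw oxygen and lengthen mixing if recovery is incomplete. I will average cycles three to six, since the first two tend to wander.

Afterward I need to mix each well, count 10 µl and divide each rate by (sperm per µl × 2 µl). Dividing by everything in the well would put me about 100-fold low.

I cannot assume motility survives the run, so I will film sperm from drug-free wells beside a time-matched aliquot.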